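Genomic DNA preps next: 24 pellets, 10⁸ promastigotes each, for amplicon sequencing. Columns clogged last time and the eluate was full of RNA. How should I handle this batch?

Use about a quarter of each pellet per column and add an RNase A step. The clogging was most likely overloading or incomplete lysis, and silica columns readily bind RNA too. Expect roughly 1 to 2 µg of DNA from 2.5 × 10⁷ cells, which is plenty for ordinary amplicons.

For a DNeasy-type kit, I would do the following, trying two samples before committing the rest.

1. Resuspend each pellet completely in 800 µl PBS, take 200 µl, and freeze the remainder as backup. Work quickly if the pellets were frozen, since thawed cells leak DNA and clump.
2. Add 20 µl proteinase K and 4 µl of 100 mg/ml RNase A, mix, and leave for 5 minutes at room temperature.
3. Add 200 µl lysis buffer, vortex immediately, and incubate at 56°C for 20 to 30 minutes. If it is still stringy, digest longer and vortex again.
4. Spin out any debris, transfer the supernatant, and mix in 200 µl ethanol before loading.
5. Wash as directed, including the dry spin, because residual ethanol inhibits PCR.
6. Elute with 100 µl warm elution buffer after a 5 minute wait.
7. Quantify by Qubit, since NanoDrop also counts RNA, and check a few on a gel. If a low molecular weight smear remains, repeat the RNase treatment and clean up with beads.

If these are pooled libraries, let coverage set the PCR input. A hundred nanograms represents a little over a million cells, enough for about 1,000-fold coverage of 1,000 barcodes.

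If you need all the DNA, salting out is cheaper than four columns per sample. Lyse in SDS and proteinase K, treat with RNase, precipitate the protein with salt, and recover the DNA with isopropanol.

Run two batches of twelve with an extraction blank in each, well away from old PCR products. Next harvest, aliquot the cells before freezing.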